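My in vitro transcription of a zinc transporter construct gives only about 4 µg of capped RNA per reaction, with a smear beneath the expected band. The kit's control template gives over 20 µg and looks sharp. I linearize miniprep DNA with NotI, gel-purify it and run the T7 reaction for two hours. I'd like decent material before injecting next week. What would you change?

I'd change the template cleanup first. The good control clears the kit, and low yield with a smear most likely means RNase A carried over from the miniprep. Salts from gel extraction can also inhibit T7.

Digest 10 µg of plasmid with NotI, confirm complete cutting on a gel and skip the gel purification. Treat with 100 to 200 µg/mL proteinase K and 0.5% SDS for 30 minutes at 50 °C. Extract with phenol/chloroform, then chloroform, ethanol precipitate and wash with 70% ethanol. Use 1 µg per 20 µL reaction for two hours.

Alongside it, run the control template alone and mixed with your old template. A newly smeared control band indicates RNase, while a sharp band with much lower total yield suggests an inhibitor. If the control is unaffected and your cleaned template still smears, suspect premature termination and try 25 to 30 °C for three to four hours. Recloning behind SP6 is the fallback. Heat samples in formamide loading buffer before running them, since folded RNA can also smear.

For next week, integrity matters more than yield. Even 4 µg of sharp, full-length RNA is nominally enough for 160 oocytes at 25 ng each, so freeze the first clean prep in single-use aliquots at −80 °C.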